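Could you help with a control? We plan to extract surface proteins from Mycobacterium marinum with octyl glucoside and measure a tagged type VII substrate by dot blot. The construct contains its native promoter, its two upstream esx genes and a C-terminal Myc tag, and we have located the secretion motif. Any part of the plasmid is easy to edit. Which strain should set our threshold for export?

Your threshold will depend on a strain being inactive in an assay where its inactivity has never been measured. Systems designed to be off frequently fall short of it. Fly anatomists meet this with a synaptic marker that can appear where it was never meant to be switched on, possibly through expression independent of its genetic driver.

If your reference strain similarly keeps delivering protein, the threshold will be too high and you will score real export as negative. The obvious candidate, a motif point mutant, carries just this risk. With Genapol X-080, such a mutant can yield a normal extract band despite releasing nothing detectable into the medium. That is known for one substrate, the reason is unsettled, and your detergent may behave differently.

Start by removing both esx genes, which can eliminate both signals in the Genapol assay. Leave the promoter, substrate ribosome-binding site, coding region and tag alone. Before moving to dots, run western blots of whole cells, supernatant, octyl glucoside extract and pellet. Include a cytosolic marker for lysis and PE_PGRS proteins for successful extraction. Set your threshold with this strain only if substrate is evident in its cells and undetectable in its extract and medium.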